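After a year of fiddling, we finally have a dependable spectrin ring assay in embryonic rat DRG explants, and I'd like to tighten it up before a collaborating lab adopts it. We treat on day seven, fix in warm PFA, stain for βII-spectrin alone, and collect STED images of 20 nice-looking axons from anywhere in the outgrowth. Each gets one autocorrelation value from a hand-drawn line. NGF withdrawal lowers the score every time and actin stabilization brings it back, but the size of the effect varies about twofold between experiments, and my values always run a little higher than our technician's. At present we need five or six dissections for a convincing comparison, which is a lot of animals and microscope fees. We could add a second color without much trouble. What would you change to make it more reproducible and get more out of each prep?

I'd change how axons are chosen first, since picking attractive ones by spectrin probably explains the operator difference and some of the variable effect.

1. Add βIII-tubulin as the second color, confocal only. With samples coded, select axons on that channel at preset positions, using fixed rules for bundles and crossings. Record fragmentation too.

2. Sample a fixed distal band, stopping at least 40 µm before the tips. Proximal DRG axons may be weakly periodic even when healthy, so confirm the band in your own controls.

3. Script the tracing and score consecutive 2 µm windows, averaging per axon. Keep dim windows and report spectrin coverage alongside periodicity, scored with and without empty windows. Early NGF withdrawal disorders spectrin in place, whereas 10 µM jasplakinolide can preserve rings but leave gaps, so hand-picking can overstate rescue. That may not hold for your stabilizer or rat explants, so check with a drug plus NGF group.

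4. Split each dissection across all conditions, with about three explants each and seven axons per explant. Analyze paired differences, with dissection as the replicate.

5. Standardize withdrawal with a fixed wash count, NGF-blocking antibody and exact timing, since residual NGF can change the effect size. Specify fixation, antibody lot and STED settings too.

Before using more animals, have both of you rescore the same coded images. A persisting offset points to line drawing, while its disappearance points to selection or preparation. Then use the variation between dissections under the new protocol to see whether three or four will suffice.

Send the collaborators the script, reference images and fixed control and withdrawn coverslips, so they can check their imaging before culturing anything.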